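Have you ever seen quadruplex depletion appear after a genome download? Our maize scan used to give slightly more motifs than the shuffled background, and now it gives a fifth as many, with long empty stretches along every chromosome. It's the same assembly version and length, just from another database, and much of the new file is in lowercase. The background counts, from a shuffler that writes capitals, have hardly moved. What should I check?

Your new file is almost certainly soft-masked, with repeats in lowercase, and your scanner is matching only capital letters. Maize is roughly 85% transposable elements, so most of the genome would become invisible, giving those long empty stretches. The shuffler converts everything to capitals, so the background is still counted in full, and you get an artificial depletion.

The quickest test is to convert one chromosome to uppercase and rescan it. With SeqKit, use seqkit seq -u input.fa > upper.fa, which leaves the headers alone. The count should return to its old value. For a permanent fix, uppercase each sequence as the script reads it, so that real and shuffled sequences get identical treatment. That's safer than just making the search case-insensitive, since a homemade reverse complement function may also mishandle lowercase.

If the count doesn't fully recover, compare the number of Ns per chromosome in the two downloads. Hard masking replaces bases with N without changing the length, and you'd need the unmasked download to get them back. You can also compare per-chromosome checksums of the uppercased sequences, with headers and line breaks removed. If those match, the inputs are equivalent, and any remaining difference lies in the script or its settings.

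Once it's working, keep the soft-masked copy, because it lets you report enrichment separately for repeats and the rest of the genome, each against its own shuffled background. A genome-wide ratio in maize mostly describes the transposons. Do also rerun anything else that has used the new file with the same scanner.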